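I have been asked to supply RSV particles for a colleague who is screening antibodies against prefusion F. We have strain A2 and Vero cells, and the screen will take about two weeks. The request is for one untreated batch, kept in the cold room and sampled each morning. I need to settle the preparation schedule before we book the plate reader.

I should harvest gently at around 60 hours, without sonication, and either use the virus that day or fix it immediately. Untreated F refolds irreversibly, so three days in the cold room would leave almost no prefusion target. For two weeks of screening, I will test formaldehyde concentrations around 0.05% for 12–24 hours at room temperature. Too little permits decay, while too much ruins antibody binding. Because the evidence is limited, I will choose the middle of the range that retains both prefusion-specific and total F binding, then freeze aliquots.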